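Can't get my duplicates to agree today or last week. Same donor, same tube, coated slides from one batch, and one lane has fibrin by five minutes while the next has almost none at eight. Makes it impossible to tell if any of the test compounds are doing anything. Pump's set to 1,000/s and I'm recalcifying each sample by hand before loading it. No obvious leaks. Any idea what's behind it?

My best bet is a varying delay after hand recalcification. Clotting starts once calcium goes in, so blood that waits longer gets a head start.

1. Recalcify each aliquot just before its run, mix identically and start flow at a fixed time, say 30 seconds. Corn trypsin inhibitor at collection (about 40 µg/mL) helps, unless you're studying the contact pathway.
2. If timing is already tight, suspect uneven coating. Standardise spot volume and incubation, and don't let any tissue factor dry.
3. If platelets also differ, check for bubbles and measure each lane's output.

To separate these, run two lanes simultaneously from one recalcified aliquot. Agreement points to sample handling, while disagreement points to coating or flow. Hold off on compounds until vehicle duplicates agree, and consider inline recalcification if timing stays awkward.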